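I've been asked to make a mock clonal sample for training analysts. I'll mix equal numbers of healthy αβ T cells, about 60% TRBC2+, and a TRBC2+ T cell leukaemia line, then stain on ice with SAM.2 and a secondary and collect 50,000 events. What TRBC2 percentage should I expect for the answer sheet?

Arithmetic says 80%, but that assumes that every cell carrying the target registers. With a feeble stain, the lower end of the positive population sinks into the negatives. SAM.2 could lose cells from either half of my mixture, so I may read well under 80% and wrongly blame my pipetting. I can't predict how far under, especially for the line.

Anti-TRBC2 clones don't all count alike, and results conflict between labs, so I'll check ours. I'll co-stain several healthy donors with conjugated JOVI.1 for TRBC1, looking for two distinct clusters and at most about 3% double negatives among live, single CD3+TCRγδ− cells. If SAM.2 fails, I'll try JX1.1 or KFNM. Dividing by single positives wouldn't rescue it, and counting TRBC1 negatives suits only healthy cells with two clean peaks. I'll set the answer by running the validated dual stain on each component and on the mixture.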